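Different things can make the same shape, so naming by shape overcounts. Two cases from my reading show this. Round gaps in bone grafts grown in gel resemble marrow fat, but may hold none, and are probably gel remnants. It takes fat-specific stains to tell.

Likewise, bacteria unable to make biofilm matrix can still clump when a virus bursts their neighbours. Image analysis credits them with biofilm, and an independent matrix stain or reporter is needed to confirm what is there.

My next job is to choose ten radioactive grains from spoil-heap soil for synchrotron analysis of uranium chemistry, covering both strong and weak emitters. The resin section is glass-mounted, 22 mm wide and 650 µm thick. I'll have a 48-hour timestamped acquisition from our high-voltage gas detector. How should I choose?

I would be selecting dots with no evidence of what is in them. My version of the gap or clump is a surface air pocket, which can register weakly once a section exceeds about 100 µm, probably by discharge. My faint targets could therefore be empty, wasting beamtime.

I have no stain, spectra are unreliable for this, and rotating the mount would carry the pockets round too. My independent evidence must be the timestamps. I'll plot every candidate in two-hour bins, dropping those that climb for hours and settle, as pockets do, and those that fade, as dust and electronic discharges do. All ten targets will come from spots with enough counts to show a steady rate.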